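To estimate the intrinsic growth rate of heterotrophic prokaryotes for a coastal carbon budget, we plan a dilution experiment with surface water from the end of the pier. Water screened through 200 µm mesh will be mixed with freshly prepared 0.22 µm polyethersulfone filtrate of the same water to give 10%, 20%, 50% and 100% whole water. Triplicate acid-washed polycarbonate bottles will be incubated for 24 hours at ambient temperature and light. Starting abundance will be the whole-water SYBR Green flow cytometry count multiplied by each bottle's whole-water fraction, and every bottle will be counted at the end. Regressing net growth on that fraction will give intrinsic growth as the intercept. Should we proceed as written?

Let's write down what the regression assumes: net growth equals intrinsic growth minus a mortality term proportional to the whole-water fraction. The intercept is intrinsic growth only if dilution removes mortality, leaves growth unchanged, and gives us the starting abundance we think it does.

Acid-washed polycarbonate and ambient conditions deal reasonably with contamination and temperature. Filtration can release organic carbon, and confinement can alter growth, but with gentle handling and a 24-hour incubation we can accept these as ordinary limits of the method. Grazing may saturate in coastal water, though our 10% and 20% bottles let us see curvature near the intercept.

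Now we ask what passes through 0.22 µm. Protists essentially do not, but most viruses do, so every bottle starts with nearly ambient viral abundance. Each cell therefore meets viruses at about the same rate at every dilution, and lysis falls into the intercept. We would be measuring growth minus viral mortality. In coastal water, lysis can rival grazing, and a carbon budget needs to count that production.

Some small prokaryotes also pass, and our calculated starting abundance assumes that none do. Suppose, for illustration, that the filtrate carries 5% of the original count. The 10% bottle then starts at 0.10 + 0.90 × 0.05 = 0.145 of whole water, and we credit it with ln(1.45), or 0.37 per day, of growth that never happened. The error vanishes in undiluted water, so it steepens the line and raises the intercept. We do not know our actual passage, and we cannot count on this bias cancelling the viral one. Triplicates would reproduce both faithfully.

As written, we risk a tidy regression with a substantially biased intercept, so we should make two changes. We should prepare the diluent by ultrafiltration at about 30 kDa, which dilutes viruses along with grazers, and count every bottle at time zero. Cells already infected will still lyse, so we should read the resulting intercept as a possibly somewhat low estimate of intrinsic growth.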